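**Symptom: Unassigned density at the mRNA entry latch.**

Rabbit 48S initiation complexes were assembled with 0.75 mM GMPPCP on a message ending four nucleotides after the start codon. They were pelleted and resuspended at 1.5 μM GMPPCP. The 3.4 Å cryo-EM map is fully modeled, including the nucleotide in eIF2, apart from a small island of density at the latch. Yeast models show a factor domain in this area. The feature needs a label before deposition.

**Suspect first:** GMPPCP may have stayed behind from assembly. The message is too short to reach the latch, leaving an RNA-binding surface open to free nucleotide. The resuspension recipe understates the exposure, and a filled eIF2 site does not prevent binding elsewhere.

**Action:**

1. Count every reagent at its peak concentration, here 0.75 mM for GMPPCP.
2. Size the island against the nucleotide in eIF2. If it proves domain-sized or joins a chain, test protein or RNA first. Borrow the yeast domain only if that domain is itself conserved.
3. Otherwise, fit GMPPCP, seeking a flat, stacked base and phosphates beside basic residues or magnesium.
4. Try other additives and ions too, refining in one half-map and validating in the other.
5. Inspect longer-message maps at matched resolution, where mRNA should replace the island.

**Reporting:** Describe a good fit as consistent with GMPPCP and probably a preparation artifact. Give the assembly concentration and propose no function. Leave doubtful density unbuilt.

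**Confidence:** Support for this explanation is limited. Check it by leaving out or exchanging the analog.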